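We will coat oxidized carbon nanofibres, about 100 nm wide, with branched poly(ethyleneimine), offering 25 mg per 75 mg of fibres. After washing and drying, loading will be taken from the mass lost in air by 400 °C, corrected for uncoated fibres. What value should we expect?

Reviewer's comment: This credits a whole loss to one constituent. Such totals run high if something absent from the control contributes. Silicone sheets used to sample tissue pollutants, for instance, also absorb fat, whose pollutants get counted as the silicone's.

Here the extra could be fibre carbon, so I suspect an inflated value, perhaps beyond the possible 25%.

Polyamine-coated oxidized nanotubes probably burn with their coating at temperatures that bare tubes survive, overstating polymer as much as two- to threefold. Whether nanofibres do likewise needs checking. Please measure nitrogen by elemental analysis in the product, starting fibres and neat polymer. Divide the product's nitrogen excess over the fibres by the polymer's excess over the fibres. If that fraction falls well below the thermal estimate, suspect early burning, and report the nitrogen-based loading.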